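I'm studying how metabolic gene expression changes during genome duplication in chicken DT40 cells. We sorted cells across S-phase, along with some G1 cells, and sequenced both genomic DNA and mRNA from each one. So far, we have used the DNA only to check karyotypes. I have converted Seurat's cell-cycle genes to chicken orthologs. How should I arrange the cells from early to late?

Order them by their DNA. Seurat's human markers may transfer poorly even as orthologs, and it calls G1 whenever both scores are negative, which can mislabel most S-phase cells.

Correct binned DNA counts against your G1 cells and call replicated bins with a two-state hidden Markov model, omitting sex chromosomes, abnormal chromosomes and blacklisted regions. Compute 100 × replicated bins / analyzed bins, keep cells at 10–90%, and fit log expression against that score with generalized additive models to find DT40 markers. The mislabeling is unconfirmed in chicken, so compare Seurat's calls with these scores.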